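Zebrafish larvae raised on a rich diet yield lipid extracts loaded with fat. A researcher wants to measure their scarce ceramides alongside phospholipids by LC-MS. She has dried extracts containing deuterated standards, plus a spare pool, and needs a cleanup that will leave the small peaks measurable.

Shaking with hexane and methanol splits each lipid into amounts H and M, so methanol-layer signal scales with f = M/(M + H). Water lowers f for ceramides, apparently regardless of chain length. At 2:1 hexane to methanol, the customary 5% water sacrifices over half their signal relative to anhydrous methanol, whereas 2% sacrifices about a quarter. Standards cancel f but cannot restore sensitivity. Because 2% already removes most fat and retains phospholipids, partition once with 2 mL of hexane and 1 mL of 98% methanol. Confirm f for larvae by analyzing both layers of the pool.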